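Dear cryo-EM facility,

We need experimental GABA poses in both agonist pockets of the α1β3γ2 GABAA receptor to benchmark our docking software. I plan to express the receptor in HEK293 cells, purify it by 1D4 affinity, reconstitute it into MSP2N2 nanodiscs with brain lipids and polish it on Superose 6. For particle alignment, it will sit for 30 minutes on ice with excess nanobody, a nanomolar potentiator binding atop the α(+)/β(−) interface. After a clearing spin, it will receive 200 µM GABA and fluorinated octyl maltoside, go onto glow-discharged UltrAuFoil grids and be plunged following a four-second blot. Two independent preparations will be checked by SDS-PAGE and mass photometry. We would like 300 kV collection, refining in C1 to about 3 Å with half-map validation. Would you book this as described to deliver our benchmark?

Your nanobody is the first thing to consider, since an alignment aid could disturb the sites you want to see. It covers neither β(+)/α(−) pocket, but could a potentiator added first close one from a distance? It touches a β subunit that carries a pocket's lid, so this is conceivable. Reasoning goes no further. Experimental data on this receptor, still thin, indicate that this pocket can shut and remain apparently empty when 200 µM GABA follows the nanobody.

We would therefore book with 200 µM GABA added about ten minutes before the nanobody and maintained until freezing. The check needs no extra microscope time: contour the C1 map to show GABA strongly in the uncontacted subunit's pocket, then inspect the other. Comparable density supports modelling both poses. Clear side chains without ligand indicate low occupancy, so omit that pose. Blurred side chains leave occupancy undecided.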